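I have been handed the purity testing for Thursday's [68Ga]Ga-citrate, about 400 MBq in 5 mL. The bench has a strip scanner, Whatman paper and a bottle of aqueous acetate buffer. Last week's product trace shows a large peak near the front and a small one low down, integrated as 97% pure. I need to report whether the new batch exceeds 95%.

I first need to know where unlabelled gallium goes. With this paper and buffer, it can appear at both Rf 0.2 and 0.95, so I could be counting some as product. Moving the integration window cannot fix that. I will run the acetate on iTLC-SG instead, expecting gallium near 0.1 and citrate near 0.9, and report the product's percentage of total counts. Another iTLC-SG strip in acid-citrate-dextrose will show colloid at the origin. Experience varies between labs, so I will first spot plain eluate and confirm that none reaches the product region.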